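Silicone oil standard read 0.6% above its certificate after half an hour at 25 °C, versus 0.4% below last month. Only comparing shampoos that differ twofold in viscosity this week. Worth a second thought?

No, carry on with the shampoos. Both readings are well within the few percent normally accepted for a rotational rheometer, and silicone oil changes by about 2% per degree, so small temperature or loading differences easily cover that shift. It's negligible beside a twofold difference.

Log the result, and compare the shampoos at the same temperature and shear rate, since they shear thin.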